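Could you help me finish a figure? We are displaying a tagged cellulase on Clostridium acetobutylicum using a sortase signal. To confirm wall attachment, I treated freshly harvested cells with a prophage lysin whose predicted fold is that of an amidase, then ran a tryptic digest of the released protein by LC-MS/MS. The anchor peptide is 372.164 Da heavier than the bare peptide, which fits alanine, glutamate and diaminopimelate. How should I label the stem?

Your lysin's activity is only predicted, and you used whole cells, which carry their own hydrolases. Comparable C. difficile digests can yield stems lacking L-Ala, although your species may differ. Your mass fits both stem positions 1–3 and positions 2–4, so consult the fragments before labeling.

Loss of 129.043 Da with alanine retained puts glutamate first, and loss of 89.048 Da puts alanine last. Losses of 71.037 and 200.080 Da instead support alanine first. Require several concordant ions that cellulase residues cannot explain, and otherwise mark the order unresolved.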